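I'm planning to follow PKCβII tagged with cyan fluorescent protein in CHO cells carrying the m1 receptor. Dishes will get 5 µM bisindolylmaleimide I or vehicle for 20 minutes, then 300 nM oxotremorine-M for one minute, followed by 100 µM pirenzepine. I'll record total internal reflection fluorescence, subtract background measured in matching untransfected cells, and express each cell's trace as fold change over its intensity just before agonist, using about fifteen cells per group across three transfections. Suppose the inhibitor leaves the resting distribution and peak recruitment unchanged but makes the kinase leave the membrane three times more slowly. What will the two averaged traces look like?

The signal comes from tagged kinase at the basal membrane plus nearby cytosol, so the question is whether any treatment changes it independently of movement. Altered kinase abundance is one possibility. Twenty minutes is too short for much synthesis or degradation, however, and dividing each trace by its own baseline cancels differences in expression.

Bisindolylmaleimide I is also coloured and fluorescent, so it could add background or quench the cyan tag when bound. An added background would compress the fold change, but subtraction using untransfected cells given the same treatment removes most of it. Constant quenching cancels in the ratio. To distort the trace substantially, brightness would have to change markedly upon membrane binding, which is unlikely with inhibitor already equilibrated at 5 µM. The vehicle, glass and solution changes are common to both groups.

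The inhibitor could also reduce PKC feedback on the receptor and prolong signalling. However, 100 µM pirenzepine overwhelms 300 nM agonist and should stop receptor activation promptly in both groups, and any effect on kinase departure is already included in the supposed threefold slowing.

Both averaged traces should therefore start at 1 and rise to about the same peak during oxotremorine-M. After pirenzepine, the vehicle trace should fall towards 1, while the inhibitor trace falls with about three times the half-time and stays above it throughout recovery. For a roughly exponential decay, when the vehicle trace has lost half its rise, the inhibitor trace will retain about 80%. Both should eventually return to baseline.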